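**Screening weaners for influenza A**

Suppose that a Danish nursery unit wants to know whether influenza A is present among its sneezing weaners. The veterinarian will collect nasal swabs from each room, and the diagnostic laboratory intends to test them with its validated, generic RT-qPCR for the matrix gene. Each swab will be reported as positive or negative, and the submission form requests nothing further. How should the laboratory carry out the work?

The routine assay is the right one. Broadly targeted primers do cause a problem in European pig swabs when the aim is to identify the haemagglutinin (HA) lineage by sequencing. One universal HA set, at least, gives no dependable sequence from most such swabs, including those rich in virus. That work should begin with the pan-HA-SIV pool, which has a primer pair for each swine lineage and its own cycling programme.

This submission asks only whether influenza A is present. The assay targets the conserved matrix gene and uses no HA primers, so their failure cannot affect the answer. The procedure is the ordinary one.

1. Sample pigs that have recently become ill, because nasal shedding is greatest early in infection. Use a fresh swab for each animal and record its room.
2. Place the swabs in viral transport medium and keep them chilled on the way to the laboratory.
3. Extract RNA by the validated procedure. Include an extraction blank to reveal contamination and an internal control to reveal inhibition or poor recovery.
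4. Run the matrix RT-qPCR with its established reagents and cycling. Put a positive control and a no-template control on every plate.
5. Read the controls first. The positive control must fall within its accepted range, and the blanks must show no matrix signal.
6. Inspect each amplification curve and apply the laboratory's validated cut-off. Repeat borderline samples, and re-extract any negative sample whose internal control failed.
7. Report each swab as influenza A detected or not detected, and group the results by room.

The choice of animals deserves the most care, since a good assay cannot find virus in a pig that has stopped shedding. For this nursery, swab the newly affected weaners and run the generic matrix assay unchanged.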